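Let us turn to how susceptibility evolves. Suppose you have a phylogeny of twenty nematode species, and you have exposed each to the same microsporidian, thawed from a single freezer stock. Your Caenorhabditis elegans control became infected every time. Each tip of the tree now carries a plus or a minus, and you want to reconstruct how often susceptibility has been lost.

Retest every minus with spores purified that day and never frozen, before you reconstruct anything. Storage at −80°C can abolish infection of a marginal host while sparing infection of C. elegans, so your control cannot vouch for those tips, and each false minus may invent an evolutionary loss. Use equal doses and repeat the controls. Keep your pluses, and recode species infected only by fresh spores as weakly susceptible. Evidence for this effect is limited, but you can check by testing one batch on a marginal host before and after storage.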